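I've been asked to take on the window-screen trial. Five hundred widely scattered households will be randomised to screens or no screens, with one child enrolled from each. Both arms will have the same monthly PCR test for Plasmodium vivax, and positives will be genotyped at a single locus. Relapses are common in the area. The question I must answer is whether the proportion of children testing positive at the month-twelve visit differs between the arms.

A rushed tally from the genotype table would count a child with two genotypes twice and overstate the proportion positive. I need one row per child, marked positive or negative at month twelve.

Vivax and a single locus do remind me of a more serious problem. In simulated cohorts of that kind, a model that reconstructs hidden infection histories with constant relapse rate and detectability underestimates blood-stage duration and time to relapse. But that arises when one infers where infections begin and end. My endpoint is an observed test result on a fixed visit. No duration enters the calculation, so the ordinary comparison is right, and I have no simulations to run.

First, I'll keep every child in the arm to which the household was randomised. With one child per household, there is no household clustering to adjust for.

Second, I'll count the children tested, n, and the children positive, x, in each arm, and state how many missed the visit. Observed prevalence is p = x/n.

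Third, I'll subtract the control prevalence, p0, from the screened prevalence, p1. The standard error is the square root of p1(1−p1)/n1 + p0(1−p0)/n0, and the approximate 95% confidence interval is the difference plus or minus 1.96 standard errors. If positives are few, I'll use a score-based interval.

Fourth, I'll test the two-by-two table with a chi-squared test, or with Fisher's exact test if the expected counts are small.

Finally, I'll describe the result as the effect of assigning screens on PCR-detected vivax prevalence at twelve months. A positive child counts the same whether the parasites came from a recent bite, a relapse or a lingering infection, and both arms get the same assay.

I'll write this into the plan today and report the two prevalences, their difference and its confidence interval as usual.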